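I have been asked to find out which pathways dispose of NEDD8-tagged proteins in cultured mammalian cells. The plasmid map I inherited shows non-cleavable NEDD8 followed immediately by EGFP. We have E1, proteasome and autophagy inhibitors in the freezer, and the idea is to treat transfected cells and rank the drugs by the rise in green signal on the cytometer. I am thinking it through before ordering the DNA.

Fluorescence counts only GFP that has folded and matured, and GFP placed directly after non-cleavable NEDD8 is nearly dark in mammalian cells. Poor folding or maturation is the suspected reason, though unproven. With this map, protein could pile up while my histograms barely move, and I would dismiss a real pathway.

So I will put a spacer between the domains. Eight residues can restore the signal while keeping degradation fast. Evidence on spacer choice is thin, so I will order two versions.

Next I need to know whether they glow in our cells. I will force accumulation with 10 µM MLN7243 for two to three hours and split the samples between flow and a GFP blot in its linear range. Brightness is the treated-minus-untreated mean fluorescence divided by the treated-minus-untreated band intensity. A known fluorescent, destabilized GFP goes on the same blot. If mine is severalfold dimmer, I will change the spacer or rely on blots.

I will also confirm fast turnover by cycloheximide chase and blot any drug that looks inactive by flow, especially the autophagy inhibitor.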